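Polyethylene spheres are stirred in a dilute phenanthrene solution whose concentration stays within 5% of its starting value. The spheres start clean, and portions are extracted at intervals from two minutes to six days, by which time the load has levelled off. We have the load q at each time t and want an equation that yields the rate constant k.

Once diffusion layers are established inside the polymer, uptake is proportional to the distance from the equilibrium load qe:

dq/dt = k(qe − q).

Integrating from zero gives q = qe[1 − exp(−kt)]. But those layers take minutes to hours to develop, and meanwhile steeper gradients drive a larger flux. This equation can accommodate the extra uptake only by inflating k, sometimes tenfold, even while appearing to fit.

So let an initial rate r0 give way to the steady-state rate with relaxation time τ:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)].

When t greatly exceeds τ, the first law returns, but with a head start, q0:

q = qe − (qe − q0)exp(−kt).

This curve does not pass through the origin, so fit it with q0 free and (0,0) omitted. Use those estimates to fit the full equation, integrating numerically from q(0) = 0 with positive parameters, several starting τ values and r0 ≈ q0/τ.

Prefer the full model if it reproducibly removes systematic early misfit, remembering that a better fit does not prove the mechanism.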